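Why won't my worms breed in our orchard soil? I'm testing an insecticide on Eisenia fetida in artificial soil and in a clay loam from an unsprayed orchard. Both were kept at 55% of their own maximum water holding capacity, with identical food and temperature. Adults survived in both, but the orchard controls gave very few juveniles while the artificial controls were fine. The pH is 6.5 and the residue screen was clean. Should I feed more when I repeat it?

Check moisture first, because equal percentages of capacity do not provide equally available water. Artificial soil at 55% has a matric potential of about −40 hPa, or pF 1.6. A fine soil can be near −1,600 hPa (pF 3.2) even at 60%, and earthworms may stop making cocoons around pF 3. The usual 40–60% is therefore a poor guide for your clay loam.

Bring the orchard soil to the same suction as the artificial soil. Ideally, measure retention curves with a suction table and pressure plate and read off the required water content. Otherwise, pack spare vessels at 75% of capacity, wait two days, and adjust with a tensiometer until they read about −40 hPa. Natural soils can need roughly 65–80%, so just record the departure from the guideline. Don't trust a tensiometer in your old vessels, which may be beyond its range.

Mix the insecticide into barely moist soil and then water each vessel, since stirring wet clay compacts it. This target is workable but not an established optimum, so confirm that untreated worms breed before repeating everything.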